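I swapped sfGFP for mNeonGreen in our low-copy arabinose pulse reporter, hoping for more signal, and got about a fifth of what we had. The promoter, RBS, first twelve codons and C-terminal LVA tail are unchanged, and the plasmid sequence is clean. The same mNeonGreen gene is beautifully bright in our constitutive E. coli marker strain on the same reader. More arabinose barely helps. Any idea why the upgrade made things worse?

My best bet is that the LVA tail clears mNeonGreen more efficiently, since this protein can be unusually sensitive to ssrA tags. Tagged sfGFP is hard for ClpXP to unfold, so your old signal probably benefited from incomplete degradation. Your marker strain, presumably untagged, wouldn't reveal this.

Compare both plasmids in a clpP deletion and its parent, or put a stop codon before each tag. If the gap largely closes, degradation is responsible. If it persists, suspect poorer translation or folding with those twelve codons attached, and try the marker's own RBS and N-terminus.

For more signal, try ASV first. On mNeonGreen it can still give a half-life of roughly an hour, while AAV may clear it about as fast as LVA. This may not hold in every construct, so measure that decay after washing out arabinose and adding 0.2% glucose, with an untagged control. If ASV doesn't beat the original, go back to sfGFP-LVA.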